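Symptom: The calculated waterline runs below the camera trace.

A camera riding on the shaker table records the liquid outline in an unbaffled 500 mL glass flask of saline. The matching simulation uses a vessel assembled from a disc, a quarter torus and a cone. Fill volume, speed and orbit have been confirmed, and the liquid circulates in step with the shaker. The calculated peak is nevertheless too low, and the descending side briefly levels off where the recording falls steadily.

Rebuild the vessel so that its rounded base and cone share the same slope where they meet. Take the widest inner radius R, corner radius r and cone angle α from vertical. Replace the quarter torus with an arc spanning 90° + α, ending at height r(1 + sin α) and radius R − r(1 − cos α). Remesh and rerun with all other settings fixed.

The original parts meet at a slight angle, which probably disturbs the liquid passing over them. A volume check will miss this because the wall is barely displaced, yet the peak and tail can drop by something like a centimetre. A level stretch at the height of the old seam is the telltale sign. Agreement with a simpler model built on the same outline does not clear the geometry.

Avoid starting with contact angle, surface tension or a finer mesh for the thin aqueous film, since these are unlikely to close the gap.

Validation extends only to 250 mL flasks, so the size of the effect in this larger vessel is unknown. Overlay both runs on the camera trace and confirm that the peak rises and the level stretch disappears.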